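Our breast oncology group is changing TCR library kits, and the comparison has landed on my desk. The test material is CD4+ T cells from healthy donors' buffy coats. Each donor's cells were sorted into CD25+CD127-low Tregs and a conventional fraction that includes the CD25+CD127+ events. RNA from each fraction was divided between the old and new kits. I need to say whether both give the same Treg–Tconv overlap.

Most people would simply calculate overlap between the two fractions for each kit, and I think that is right here. I would hesitate with breast tumor digests, where CD25+CD127+ cells can look like activated Tregs and bring Treg clones into the conventional fraction. That material would call for three separate populations. Buffy coats are blood, though, and in blood those cells are mostly ordinary memory or activated T cells. They can stay where the sorter put them.

I will subsample the libraries to comparable depth and define clones identically for both kits. For each donor and kit, I will take clone frequencies p in Tregs and q in Tconv and calculate the Morisita–Horn index, 2Σ(pq)/(Σp² + Σq²). Plotting the difference between kits for each donor should reveal any consistent shift.

I will attach the sort purities, because slight carryover can produce shared clones with either kit. If the differences are no larger than those between repeat libraries from one kit, I will report that the kits agree on this measure.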